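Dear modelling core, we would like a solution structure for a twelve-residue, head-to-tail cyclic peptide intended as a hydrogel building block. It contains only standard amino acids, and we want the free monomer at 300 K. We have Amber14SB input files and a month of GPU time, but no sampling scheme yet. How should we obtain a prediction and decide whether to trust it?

Missing parameters are the usual worry with macrocycles, but your standard residues are all covered. I am more concerned that confidence could come to rest on a single setup. Whatever that setup contributes to the error stays invisible until it changes. Vaccine researchers meet this when stored rabbit sera reproduce their potency, yet a new cohort given the same vaccine differs, for unknown reasons.

Your equivalent of the cohort is the force field and sampler. In slightly smaller rings, Amber14SB replica-exchange repeats can share a trap even when heated to 455 K, because escape requires adjacent ψ angles to flip together. Their agreement overstates convergence, and a later mismatch with experiment would not establish a solvent problem. Twelve residues is beyond the tested range, so we should check.

We suggest Amber96 and Amber14SB in generalized Born solvent, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K). After dropping the first 10%, we would pool equal numbers of 300 K frames and take the largest cluster's centroid, since in smaller rings the native basin tends to recur while spurious ones vary. Where protocols disagree, we would look for two-way ψ transitions and rerun with only the ceiling raised. A trapped cluster should lose population once crossings become frequent.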